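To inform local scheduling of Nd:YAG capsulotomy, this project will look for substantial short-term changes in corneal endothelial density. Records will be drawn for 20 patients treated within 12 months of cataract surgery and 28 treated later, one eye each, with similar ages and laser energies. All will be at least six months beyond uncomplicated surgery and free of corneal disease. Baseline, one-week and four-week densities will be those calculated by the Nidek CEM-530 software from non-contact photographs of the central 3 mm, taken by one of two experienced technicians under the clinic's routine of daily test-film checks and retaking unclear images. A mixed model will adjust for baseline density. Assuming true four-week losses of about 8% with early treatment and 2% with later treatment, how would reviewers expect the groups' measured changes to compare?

The comparison depends on whether a six-point difference in cell loss can be seen above the repeat variability of specular microscopy. At a typical density near 2,500 cells/mm², the assumed losses are about 200 and 50 cells/mm². Automated readings vary by roughly 3 to 5%, so the change in a single eye carries about 4 to 7% error. Averaging over 20 and 28 eyes, however, reduces the measurement error on the group difference to roughly 1.2 to 2 percentage points, a third or less of the expected gap.

To mimic or erase that gap, readings would have to shift systematically in one group. Both groups share the instrument, technicians, daily checks and retake policy, and all corneas are healthy and past the main period of postoperative loss. Somewhat greater scatter in one group would mainly widen the confidence interval.

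Reviewers should therefore expect the measured changes to track the true ones, at about 8% loss after early treatment and 2% after later treatment, a difference of about six points that is likely to be statistically detectable.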